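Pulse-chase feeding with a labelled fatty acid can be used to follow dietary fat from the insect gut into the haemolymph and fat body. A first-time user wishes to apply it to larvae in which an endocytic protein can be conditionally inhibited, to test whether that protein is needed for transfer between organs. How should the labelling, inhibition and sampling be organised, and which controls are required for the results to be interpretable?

Label first, then inhibit during the chase, so that reduced uptake cannot masquerade as reduced transfer. Feed staged, early third instars labelled food for 30 to 60 minutes under permissive conditions, rinse, and move them to unlabelled food under restrictive conditions. This suits a fast temperature-sensitive allele. If inhibition requires hours of expression, induce beforehand and normalise to the label absorbed.

Keep that induction short. With dominant-negative dynamin in Drosophila enterocytes, gut lipid builds up within 3 to 6 hours but is strongly reduced by 24, possibly because uptake also fails. Label about 3 hours after shifting, and confirm the window for your stage and diet with Nile red.

Use carbon-13 or carbon-14 oleate or palmitate for quantification. BODIPY C12 is easier for imaging, but the dye alters its metabolism.

Collect gut, haemolymph, fat body and carcass at 0, 1, 2, 4 and 8 hours, with at least four pools of 10 to 20 larvae each. Bleed first, on ice, with phenylthiourea to prevent melanisation. Express each compartment as a fraction of recovered label, and separate lipid classes if possible, since haemolymph carries mainly diacylglycerol. Pilot the timing, as export may begin during the pulse.

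Include identically shifted driver-only and effector-only larvae, unshifted experimental siblings, and unlabelled larvae for background. Use dyed food to check intake and clearance, because label left in the lumen mimics retention. Lipophorin knockdown in the fat body is a good positive control.

Label retained in gut cells, with less in haemolymph and fat body, indicates defective export, whereas accumulation in haemolymph suggests defective delivery. Recovery after releasing the block argues against tissue damage.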